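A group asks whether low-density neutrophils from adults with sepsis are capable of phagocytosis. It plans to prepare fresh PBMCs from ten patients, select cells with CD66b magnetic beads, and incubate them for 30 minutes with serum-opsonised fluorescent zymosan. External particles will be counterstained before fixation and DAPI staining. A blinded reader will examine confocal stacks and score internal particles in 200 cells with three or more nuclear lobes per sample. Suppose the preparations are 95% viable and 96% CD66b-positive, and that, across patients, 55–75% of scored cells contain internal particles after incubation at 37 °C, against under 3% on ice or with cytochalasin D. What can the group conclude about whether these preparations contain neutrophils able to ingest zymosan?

The claim at issue is that these preparations contain neutrophils able to ingest zymosan. That requires convincing identification of the cells and convincing internalisation, but it does not require every low-density neutrophil to behave alike.

Opsonisation promotes sticking as well as uptake, so surface particles are my first concern. The external counterstain and confocal stacks address this directly, and staining before fixation avoids dye entering through membranes damaged by the fixative. The fall from 55–75% to under 3% on ice or with cytochalasin D is also what I would expect from active, actin-dependent engulfment. Cold can weaken binding too, but the drug and the imaging support the same reading independently.

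Monocytes in a PBMC fraction would readily eat zymosan. However, the preparations are 96% CD66b-positive, and the reader scores individual multilobed cells, so monocytes cannot plausibly explain the result. Eosinophils carry CD66b but usually have two lobes. With 95% viability, leaky dead cells cannot account for it either.

The beads do more than capture cells, since clustering CD66b can prime neutrophils and increase adhesion. Handling and zymosan itself can also stimulate them. These effects might raise the percentage, which would matter for estimating activity in the circulation. The cells must still possess working machinery to engulf a particle, though, and the question concerns the preparations as made.

Requiring three or more lobes secures identity while excluding bands and earlier forms, which may be plentiful in sepsis. The percentages therefore belong to the segmented cells. Yet even if every excluded cell were inactive, the scored cells would still have ingested particles. Likewise, mature neutrophils that became buoyant through degranulation remain low-density neutrophils under this isolation method.

I would conclude that these preparations from septic adults do contain neutrophils capable of phagocytosing serum-opsonised zymosan, and that no further experiment is needed for that claim. In reporting it, I would attach the 55–75% figure specifically to bead-selected cells with three or more nuclear lobes under these assay conditions. Given the blinded scoring, the controls and the agreement across ten patients, I am highly confident in that reading.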